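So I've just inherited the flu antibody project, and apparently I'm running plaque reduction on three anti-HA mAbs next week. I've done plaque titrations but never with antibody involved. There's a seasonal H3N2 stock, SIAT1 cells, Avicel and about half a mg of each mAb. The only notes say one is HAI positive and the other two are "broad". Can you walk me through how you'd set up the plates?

Use two 12-well plates of confluent SIAT1 cells per mAb, giving eight fourfold dilutions in duplicate from 50 µg/ml final, plus virus-only, uninfected and irrelevant IgG wells. This week, confirm the dilution giving 30 to 50 plaques per well.

Preincubate virus and antibody for an hour at 37°C, then adsorb 200 µl on washed cells for an hour. Replace with 1 ml of serum-free 1.2% Avicel medium containing 1 µg/ml TPCK-trypsin. Include matching antibody in the overlay, since the "broad" mAbs may be stem binders that partly limit spread. One run uses under 200 µg each.

Leave plates undisturbed for two to three days, fix, and immunostain for nucleoprotein, as recent H3N2 often plaques faintly. Fit EC50 values against virus-only counts, and record plaque size too, because shrinkage may be the main effect.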